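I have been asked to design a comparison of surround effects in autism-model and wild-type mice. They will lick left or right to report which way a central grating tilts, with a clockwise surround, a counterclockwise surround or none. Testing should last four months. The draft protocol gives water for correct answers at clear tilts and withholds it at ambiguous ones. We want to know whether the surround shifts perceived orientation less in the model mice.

I should follow every mouse's bias from its first surround trial, and have a reward boundary based on that bias ready to try. In simulated learners with separate criteria, leaving ambiguous trials unpaid shifts the criteria and reduces the measured illusion. Monkeys can show a similar loss, probably from criterion learning too. In our mice, a faster-learning genotype could pass for one with a weaker illusion.

My steps are these.

1. I will interleave no-surround trials throughout and plot each surround's bias against them by session, allowing for stimulus settings. A flat trace with tight error bars means the draft rewards stay.

2. If a trace falls, I will fit the three conditions at once with Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S). Tilt is x, Φ is the cumulative normal, and D is the mouse's overall decision bias. Lapse rates λ1 and λ2, noise S and perceptual bias P belong to each condition, with P pinned to zero when there is no surround.

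3. To steady the early estimates, I will use moderately wide priors centered on that mouse's earlier sessions. Boundaries stay at the prior means until every tilt has been shown in every condition, then move after each trial.

4. Water follows a right lick when x is above P's posterior mean, and a left lick when it is below. D stays out, because I do not want to pay for a favorite spout. This rule keeps a constant bias intact in simulation, but mistracks a drifting one at animal-like learning rates.

5. Since the fit absorbs learned surround-specific criteria into P, I need fresh, matched surrounds. I will counterbalance them between the two reward rules for about 30 sessions.

I will adopt the new rule if it maintains a bias that the draft rule loses, and require an independent perceptual measure before calling a genotype's decline sensory.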